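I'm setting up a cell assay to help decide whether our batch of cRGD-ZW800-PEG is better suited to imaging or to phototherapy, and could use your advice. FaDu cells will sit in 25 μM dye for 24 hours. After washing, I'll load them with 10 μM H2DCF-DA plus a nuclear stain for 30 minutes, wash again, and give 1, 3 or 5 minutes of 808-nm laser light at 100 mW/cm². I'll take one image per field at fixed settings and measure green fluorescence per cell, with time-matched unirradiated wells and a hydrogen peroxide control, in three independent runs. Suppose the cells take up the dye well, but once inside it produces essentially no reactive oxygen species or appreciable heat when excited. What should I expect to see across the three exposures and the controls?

H2DCF-DA was developed for reporting oxidants in settings such as activated white cells. It relies on esterases to trap the probe, on cellular peroxidase or iron chemistry to oxidise it, and on the illumination not oxidising it directly. Live FaDu cells meet the first two needs, so the question is whether your light breaks the third.

The laser could in principle oxidise the probe or stress the cells independently of the dye. However, the probe's familiar photo-oxidation is driven by blue or ultraviolet light, and neither it nor its fluorescent product absorbs appreciably at 808 nm. Your intensity is also many orders of magnitude too low for two-photon excitation. The exposures deliver 6, 18 and 30 J/cm², but water and unpigmented cells absorb very little of that, so I would roughly expect warming of a degree or less. Subtle mitochondrial responses are possible, but are unlikely to produce a rise approaching that from peroxide.

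The probe also oxidises slowly on standing and under the microscope's excitation light. That could mimic a dose response if longer exposures were simply imaged later or more often. Your time-matched wells and single image per field largely remove this, provided you focus with minimal illumination. The dye's own near-infrared emission lies well outside the green channel.

You should see low, essentially flat green fluorescence after 1, 3 and 5 minutes, with each close to its unirradiated control and any slight drift shared between them. The peroxide wells should be clearly brighter, showing that the cells were loaded and able to report oxidation. Given good uptake, that would favour using this batch for imaging, with no sign of useful photodynamic activity at these doses. The green signal does not measure heat, but the negligible heating you suppose would count against photothermal use as well.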